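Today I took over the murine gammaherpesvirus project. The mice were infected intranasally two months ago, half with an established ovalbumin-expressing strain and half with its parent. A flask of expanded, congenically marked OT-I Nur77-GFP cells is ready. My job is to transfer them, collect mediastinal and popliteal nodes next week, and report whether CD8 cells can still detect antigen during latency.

What would I conclude if both groups were equally green? Very little. These cells have already been stimulated in culture, infection might induce the reporter, and an early response could fade within the week. Flat GFP can conceal severalfold more dye dilution. I only know of that problem in chronic Toxoplasma, so our two infections will have to show whether the reporter works here.

I need a lasting record of division, which means adding CellTrace Violet right before the cells go in. At harvest, I will find donors by their congenic marker and use host CD8 cells to mark the dye-negative region. My score will be 100 times the dye-negative donor count divided by the total donor count.

Some division will happen without ovalbumin, so I will subtract the parental group's mean, node by node, and require a positive difference across repeats, blocking by experiment.

I must resist treating popliteal nodes as blanks, however little viral DNA they contain. Antigen may linger and divided cells circulate, so locating the encounter would take an earlier harvest.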